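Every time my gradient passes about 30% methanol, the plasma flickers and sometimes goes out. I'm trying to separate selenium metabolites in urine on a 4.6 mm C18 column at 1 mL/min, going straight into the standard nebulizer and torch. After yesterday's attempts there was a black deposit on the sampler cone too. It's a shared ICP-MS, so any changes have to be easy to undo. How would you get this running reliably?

Methanol vapour is overloading the plasma, and the black deposit is unburnt carbon. I'd reduce the solvent load and add oxygen, all reversibly:

1. Split the flow after the column with a PEEK tee, sending about 0.2 mL/min to a low-flow nebulizer. Keep the tubing short to preserve peak shape.
2. Cool the spray chamber to about 2 °C, which reduces vapour without freezing your aqueous starting eluent.
3. Fit a torch with a 1.0 to 1.5 mm injector, use 1550 to 1600 W and retune at a lower nebulizer gas flow.
4. Add 20% oxygen in argon through the optional gas line, starting near 10% of the carrier flow. At your highest methanol level, increase it until the green carbon emission just disappears. Use platinum cones, since oxygen erodes nickel.

Tell the instrument manager about the deposit and clean the cone first. Save a separate tune file, ignite on aqueous eluent and run a blank gradient before any samples. Divert the column wash to waste.

If oxygen isn't available, try isocratic 2 to 5% methanol in ammonium acetate, which suits urinary selenosugars, although trimethylselenonium needs ion pairing or cation exchange. If splitting costs too much sensitivity, use a 2.1 mm column at 0.2 mL/min.

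Calibrate each species under the same gradient, because methanol changes selenium's response considerably.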